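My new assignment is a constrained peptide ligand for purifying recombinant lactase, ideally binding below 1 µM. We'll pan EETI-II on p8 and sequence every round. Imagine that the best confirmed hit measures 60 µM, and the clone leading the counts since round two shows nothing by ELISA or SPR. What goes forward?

Keeping only positives could cost me a useful parent, since a dominant, screen-negative clone can mature to submicromolar affinity, though the evidence is one case on another target. I'll pan equal inputs of the leader and bare scaffold phage, with and without lactase, then titer unamplified. If recovery is lactase-dependent and above the scaffold's, I'll mature it alongside the 60 µM hit. Otherwise I'll drop it. Each parent gets its untouched loops diversified on p8 before moving to p3, and SPR on folded synthetic descendants will choose my column ligand.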